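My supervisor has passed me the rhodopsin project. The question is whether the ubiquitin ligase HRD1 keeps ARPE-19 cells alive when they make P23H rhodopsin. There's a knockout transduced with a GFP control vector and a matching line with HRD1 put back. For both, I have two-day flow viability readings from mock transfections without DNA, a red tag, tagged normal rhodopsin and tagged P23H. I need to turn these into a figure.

First I need to know whether my controls are harmless. Without HRD1, normal rhodopsin might kill cells too, and so might the tag in this GFP-carrying derivative. Dividing by a toxic control would erase the weakness I'm looking for, along with its rescue.

I'll calculate construct viability / mock viability for all three constructs, separately in each line. If the tag comes out around one in both, I can normalise to it. If it doesn't, mock stays the denominator and the controls get their own bars beside P23H.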